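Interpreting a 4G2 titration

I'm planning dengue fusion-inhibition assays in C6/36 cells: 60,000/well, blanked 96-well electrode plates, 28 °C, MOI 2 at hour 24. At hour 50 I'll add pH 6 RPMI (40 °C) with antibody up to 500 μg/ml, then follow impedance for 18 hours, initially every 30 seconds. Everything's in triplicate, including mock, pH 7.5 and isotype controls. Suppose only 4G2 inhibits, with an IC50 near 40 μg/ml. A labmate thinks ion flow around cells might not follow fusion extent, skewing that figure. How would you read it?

The obvious reading is that 4G2 blocks E-mediated cell fusion, with half-maximal inhibition near 40 μg/ml, or roughly 270 nM IgG. That makes mechanistic sense. Acid triggers E protein at the surface of infected cells to insert its fusion loop into neighbouring membranes, and 4G2 binds that loop.

Your labmate is right that impedance is indirect. It reports how easily current passes under and between cells, so attachment, cell shape, temperature and medium conductivity all contribute. To create a false inhibition curve, though, one of those would have to vary with the dose of 4G2 specifically. The warm, acidic medium change is shared across the titration, and the mock wells show its effect without virus. The pH 7.5 wells show what infection does without the trigger, and the isotype covers adding that much antibody. A response that needs both infection and acid, and is blocked by a fusion-loop antibody but not its isotype, is hard to attribute to anything except fusion.

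Could the signal reflect fusion but be distorted enough to move the midpoint? Merging cells remodels the very gaps and contacts through which current flows, and the electrodes average over thousands of cells, so the response should be graded with the amount of fusion. Modest curvature in that relationship would shift the midpoint only modestly on a titration spanning orders of magnitude. A large error would require something like a sharp threshold or early saturation, and nothing here points to either.

I would take the result at face value. Normalise to the reading just before the medium change, subtract the matching acid-treated mock, and fit at a consistent time after the initial disturbance, once the uninhibited fusion response is well developed. Report specific inhibition by 4G2 with an IC50 of about 40 μg/ml in this cell fusion assay, along with its confidence interval.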